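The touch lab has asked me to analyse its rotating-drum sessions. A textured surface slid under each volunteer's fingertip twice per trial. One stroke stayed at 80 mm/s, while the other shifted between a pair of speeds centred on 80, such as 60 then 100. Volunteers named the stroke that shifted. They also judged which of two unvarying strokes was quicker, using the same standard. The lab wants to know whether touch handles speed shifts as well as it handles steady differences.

What could a fingertip use here? A stroke finishing at 100 can be told from one finishing at 80 even if the shift goes unfelt. That level should count as (100 − 80)/80 = 0.25. Calling it 40/60, about 0.67, would double the numerator and shrink the denominator, making normal sensitivity look poor.

I'll convert every level to (finishing speed − 80)/80, convert the unvarying comparisons to (test speed − 80)/80, and compare fitted thresholds at matched accuracy. Total shift size gets its own labelled table, but I won't infer a tactile deficit from that alone.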